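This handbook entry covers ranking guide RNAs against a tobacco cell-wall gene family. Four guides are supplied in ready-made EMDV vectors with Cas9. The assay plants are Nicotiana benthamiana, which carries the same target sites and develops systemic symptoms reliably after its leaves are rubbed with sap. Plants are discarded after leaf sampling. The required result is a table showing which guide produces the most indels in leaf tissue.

Hosts that resist mechanical inoculation, such as tobacco, call for use as the rootstock beneath an inoculated N. benthamiana scion. These assay plants are readily infected by rubbing, so inoculate them directly.

1. Grow plants of matching age under insect-proof containment, with several per guide, so that plant variation is not mistaken for a guide effect.
2. Rub fresh vector-containing sap onto two leaves per plant and rinse. Change gloves between vectors to prevent mixing them.
3. Wait for systemic symptoms, which show that the vector has spread beyond the rubbed leaves.
4. Collect young, symptomatic leaves at the same position and interval for every guide, because uneven infection would distort the comparison.
5. Sequence each target amplicon alongside an uninoculated control, which reveals background errors.
6. Divide indel reads by total reads and rank the guides by their means. Report these values as measured. Halving leaf editing is useful for forecasting regenerated tobacco plants, but this assay ends at the leaf.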